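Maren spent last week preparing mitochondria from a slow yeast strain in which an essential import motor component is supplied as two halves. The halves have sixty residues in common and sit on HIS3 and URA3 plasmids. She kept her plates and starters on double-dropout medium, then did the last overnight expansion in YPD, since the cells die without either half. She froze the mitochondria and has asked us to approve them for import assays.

Regrow the cells without histidine and uracil at every stage, especially that last expansion. The shared coding segment may let recombination restore the whole gene, after which one plasmid suffices. One unselected night can enrich such cells enough to mask an import defect.

Double selection probably works by removing recombinants that have lost a marker, but it is not a guarantee and rests on limited evidence. Maren should therefore immunoblot every preparation, including the frozen one, with antibodies recognising both halves, alongside a full-length control. Reject any showing intact protein.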